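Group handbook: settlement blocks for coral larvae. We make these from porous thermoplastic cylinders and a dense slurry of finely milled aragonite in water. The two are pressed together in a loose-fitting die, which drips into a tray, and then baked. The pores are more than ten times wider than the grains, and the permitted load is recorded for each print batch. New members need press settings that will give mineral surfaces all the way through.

Passing a block because it reached full load could mean accepting an almost uncoated interior.

1. Drive the plunger at 100–200 mm/min without easing off before the permitted load. At 1–5 mm/min, the slurry probably drains and stiffens before entering even large pores.
2. Correct any overshoot on a spare by lowering the stop trigger, so that speed is preserved.
3. Try several speeds with identical load and baking, and adopt one where retained dry mineral levels off. The suggested range is tentative and comes from a different slurry.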